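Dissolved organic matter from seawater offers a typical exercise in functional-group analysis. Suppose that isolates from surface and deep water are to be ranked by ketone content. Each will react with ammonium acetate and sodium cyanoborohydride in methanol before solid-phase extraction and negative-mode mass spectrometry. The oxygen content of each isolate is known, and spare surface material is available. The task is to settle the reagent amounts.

Adding reagent until the signal looks strong is unreliable, because a weak signal after extraction need not mean too little reagent. In river reference material, a large excess of both reagents can lower the nitrogen-containing signal, whether through poorer formation or poorer recovery and detection. Marine isolates may or may not share this behavior. Begin with 10 moles of acetate and 2 of cyanoborohydride per mole of sample oxygen. On spare material, test this once in duplicate against a reagent-free control and fivefold lower and higher doses. Use the smallest dose that reaches the highest signal.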